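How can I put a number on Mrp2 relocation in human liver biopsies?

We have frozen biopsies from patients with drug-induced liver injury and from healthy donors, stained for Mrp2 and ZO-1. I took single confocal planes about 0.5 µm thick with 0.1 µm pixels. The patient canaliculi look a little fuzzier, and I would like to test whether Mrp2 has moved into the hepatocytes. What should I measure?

Most people would divide the brightness in the middle of the canaliculus by that of the cytoplasm. That tends to understate retrieval, probably because a thin plane can cross either microvilli or open lumen, so even a healthy canaliculus can have a dark middle. Measure at the tight junctions instead, where two equally bright ZO-1 peaks locate membrane in focus.

Draw perpendicular profiles, 8 µm long and 0.3 µm wide, across straight canaliculi. Judging by ZO-1 alone, keep those with two resolved peaks matched within 15% and a valley under 20% of the lower peak.

Sum Mrp2 over both sides in a 0.5 µm window centered on each peak (M), the next 0.5 µm outward (N), and a 1 µm window deeper in the cytoplasm (F). Calculate M/(N + F), leaving the middle out. Lower values indicate internalization. Compare groups with patients as replicates.

The optical explanation is untested and the approach comes from rat liver, so check that your donors agree and that tissue with known retrieval scores lower.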